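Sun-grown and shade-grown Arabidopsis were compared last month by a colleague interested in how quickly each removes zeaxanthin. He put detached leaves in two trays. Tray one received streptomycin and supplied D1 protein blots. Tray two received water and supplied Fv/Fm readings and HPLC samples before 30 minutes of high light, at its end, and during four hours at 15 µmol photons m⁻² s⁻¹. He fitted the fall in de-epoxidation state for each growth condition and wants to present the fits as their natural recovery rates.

Curves like these arise because strong light acidifies the thylakoid lumen, activating the enzyme that turns violaxanthin (V) into antheraxanthin (A) and then zeaxanthin (Z). In dim light that reaction subsides, and zeaxanthin epoxidase returns the pool towards violaxanthin. The falling curve therefore mainly reflects epoxidation.

Reading it as a natural rate goes wrong when the pigments come from leaves containing streptomycin. The drug can slow the nuclear-encoded epoxidase indirectly, perhaps through blocked photosystem II repair, without any telltale difference in Fv/Fm. Here every pigment sample came from tray two, which received only water. Repair was free to proceed in those leaves, and his conclusion concerns untreated plants. His standard analysis is right, and he can finish it in the usual way.

1. Convert the HPLC peak areas to molar amounts with the calibration for each pigment.
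2. Work out each leaf's de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z). Antheraxanthin counts for half because it lies midway through the conversion.
3. Report the values before and immediately after exposure for both growth conditions, so that a higher starting point is not mistaken for slower recovery.
4. Fit the declines over the same time window, using the same form of curve, and inspect the residuals.
5. Compare the fitted rates with confidence intervals, treating separate plants as the replicates.
6. Give the total V + A + Z per unit chlorophyll as well. Sun leaves often have a larger pool, so equal fractional declines can represent different amounts of pigment converted.
7. Plot Fv/Fm from the same leaves in a neighbouring panel to describe photosystem II recovery.

The methods section should state which tray supplied each measurement. The rates need no correction for streptomycin, and they can be presented as the recovery of uninhibited, detached leaves under these conditions.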